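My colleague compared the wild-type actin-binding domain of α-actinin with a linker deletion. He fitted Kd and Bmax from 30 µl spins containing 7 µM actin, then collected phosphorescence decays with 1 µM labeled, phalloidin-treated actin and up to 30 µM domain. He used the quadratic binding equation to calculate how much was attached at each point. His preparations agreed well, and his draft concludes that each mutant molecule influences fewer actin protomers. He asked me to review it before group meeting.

Measure the binding of both domains at 1 µM actin before keeping that conclusion. He should scale the spins to 210 µl, which preserves the amount of actin, and copy the label, phalloidin, buffer and temperature from the optical experiment. The series must extend to 30 µM domain. Only these data should supply v, the bound domains per protomer.

His calculation assumes that apparent constants survive a sevenfold dilution of actin. They may do so for the wild type and still fail for the deletion. Were the mutant binding half as much as calculated, its fitted reach would come out roughly half the true value, producing the very conclusion he has drafted. The quadratic equation properly handles depletion, but it cannot tell whether the constants fed into it remain valid. Agreement among preparations is no protection, since all would carry the same bias.

He should then lay his predicted curves over the new points. Little is known about how often predictions fail, or why, so he should not simply divide the mutant's occupancy by two. Wherever prediction and measurement agree, his original occupancies can stand.

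With v settled, he can turn each pair of initial and final anisotropies into an angle, θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))], and fit θ(v) = θsat − (θsat − θ0)(1 − v)^n. Here θ0 belongs to undecorated actin, θsat is the saturated limit, and n is a rough count of protomers influenced per domain. The word "cooperative" belongs in the draft only if this model clearly outperforms a straight line.

I would give maximal restriction, θ0 − θsat, and n their own columns. They multiply to give the effect per molecule on sparsely decorated filaments, and the deletion could alter either.

Finally, he should look for bundling by turbidity and by FRET between separately labeled filaments, with 20 mM MgCl2 as the positive control. A negative FRET result alone leaves loose bundles possible.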